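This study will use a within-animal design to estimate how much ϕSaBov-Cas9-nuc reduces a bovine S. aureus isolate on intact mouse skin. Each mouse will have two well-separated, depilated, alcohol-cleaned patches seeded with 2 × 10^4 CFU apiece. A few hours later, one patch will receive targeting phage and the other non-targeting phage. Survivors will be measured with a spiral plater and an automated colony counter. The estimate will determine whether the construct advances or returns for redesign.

Application. The primary estimate will come from phage swabbed on in hydrogel. Sprayed in plain liquid, this phage causes no detectable reduction on skin even at an MOI of 500, although the same dose in swabbed gel lowers counts. Pairing and automated counting cannot recover killing that never takes place. Drying probably suppresses production of Cas9 and its guide, but better coverage, longer contact or protection of the phage could also account for the gel's benefit.

Procedure.

1. Randomly assign the targeting phage to one patch on each mouse.
2. Mix each phage into Dynarex hydrogel to deliver 1 × 10^7 particles per patch. Apply equal volumes with separate swabs, and prevent transfer between patches.
3. Record how long patches remain moist, and set that beside the time required for killing in broth. If they dry first, try more gel or a non-absorbent cover on both patches, recognizing that these adjustments may not help.
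4. At 24 hours, collect equal areas of skin, homogenize them, and plate coded samples.
5. For each mouse, subtract log10 CFU on the targeting patch from log10 CFU on the control patch. Report the mean difference with its 95% confidence interval, and flag counts below the detection limit.

Contingency. If adopting gel would be costly, first compare buffer allowed to dry, buffer kept moist and hydrogel on colonized explants. Use equal doses and volumes, identical spreading, and a non-targeting control for each. If drying buffer kills, omit the gel. If only the two moist treatments kill, use either, and if gel alone kills, use gel. If all three fail, check phage activity and delivery.

Decision. Advance the construct if the interval lies above zero. Authorize neither a higher dose nor a redesign until the phage has been evaluated in swabbed gel.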